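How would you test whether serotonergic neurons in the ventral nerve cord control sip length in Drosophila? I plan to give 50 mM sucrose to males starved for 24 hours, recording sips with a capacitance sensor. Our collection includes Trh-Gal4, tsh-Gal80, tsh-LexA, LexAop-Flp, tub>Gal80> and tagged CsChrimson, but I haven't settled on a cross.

**Best answer**

Any of those crosses asks you to take selectivity on trust. A tool can recognise extra things in your preparation, which then pass for its target. One Sigma-1 receptor antibody looks clean on denaturing blots, yet on native blots gives an unexplained band even in cells lacking the receptor.

For you, extra brain neurons could pass for a cord effect. The natural cross, Trh-Gal4 with the tsh flip-out, keeps a few in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. By position, the SEL cells look like sugar-responsive ones.

Use that cross, but count effector-positive cells in both clusters across several serotonin-stained brains. Attribute longer sips to cord, SEL and PLP neurons collectively until you have separated them, for instance by eliminating brain expression, confirming its absence and repeating the assay.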